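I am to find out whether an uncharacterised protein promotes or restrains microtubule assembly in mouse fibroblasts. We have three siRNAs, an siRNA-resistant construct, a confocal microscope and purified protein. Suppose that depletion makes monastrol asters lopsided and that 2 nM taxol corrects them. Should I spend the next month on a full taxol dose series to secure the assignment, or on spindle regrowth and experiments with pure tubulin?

Off-target silencing is the obvious fear, but three siRNAs and a resistant construct are enough to deal with that.

What bothers me is that I would be reading the direction of a molecular change from the shape of a large structure. If pushing a system either way can spoil its shape, the spoiled shape cannot tell me which push it received. Reversing the defect with a drug needn't tell me either.

Here, lopsided asters and taxol rescue would invite me to say that growth had sped up because I had removed a brake. Yet in HeLa cells that same pattern can follow the loss of a protein that promotes assembly, for unknown reasons. The evidence is thin and labs' results are mixed, so for fibroblasts this is only a suspicion to check. Still, I could finish a beautiful dose series and have the role backwards.

I'll take the second route, and let the asters show only involvement in spindle microtubule dynamics. I'll ice control and depleted cells for an hour, rewarm them, and measure prometaphase spindle volume over time, including time zero to reveal cold-resistant remnants. Slower recovery would suggest a promoter. Then I'll try 1 µM protein with 1 mM GTP and 2.5–5 µM tubulin at 37 °C, where buffer and BSA controls don't assemble, confirming filaments by microscopy. To detect inhibition, I'll raise the tubulin until controls do assemble. I'll name a role when cells and biochemistry agree.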